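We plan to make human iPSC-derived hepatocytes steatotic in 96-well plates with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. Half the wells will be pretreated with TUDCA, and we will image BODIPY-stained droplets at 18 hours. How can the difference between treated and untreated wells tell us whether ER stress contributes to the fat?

Lipid per cell is what fatty acids alone produce, F, plus what thapsigargin adds, A. Vehicle wells read F + A, and TUDCA wells read F + A − R, where R is the rescue.

Raising palmitate to enlarge the signal helps only if R survives. In an iPSC-derived hepatocyte line, R is clear at 0–50 µM palmitate, fades at 100 µM and vanishes at 200 µM, with the cells still viable. Your planned subtraction can therefore give zero despite a real effect. The design follows from this.

1. To preserve R, use 0 and 50 µM palmitate, accepting a third to a half of the signal.
2. To preserve A, keep 25 µM oleate with the 1 µM thapsigargin, which adds little lipid alone.
3. To measure F, run fatty-acid-only wells at each load. Include carrier and thapsigargin-only wells, and match albumin.
4. To measure R, pretreat with 500 µM TUDCA or vehicle, then read lipid and nuclei at 18 hours.

Nothing in this subtraction identifies how TUDCA acts. Credit ER stress only when an unrelated chaperone or pathway knockdown also reduces both lipid and stress markers.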